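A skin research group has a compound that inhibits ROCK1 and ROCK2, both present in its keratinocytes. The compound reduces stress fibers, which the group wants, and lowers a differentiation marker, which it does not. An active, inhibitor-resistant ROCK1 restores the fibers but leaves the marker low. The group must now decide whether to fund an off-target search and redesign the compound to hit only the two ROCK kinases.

**1. Do these data justify funding the redesign?**

They do not yet justify it. ROCK2 stayed inhibited during the rescue, and it may maintain the marker while ROCK1 maintains the fibers. In that case, even a perfectly clean inhibitor of both would retain the unwanted effect. Repeating the rescue cannot settle this.

**2. Which experiments should come before the spending?**

Most importantly, deplete each isoform separately, verify that the other is spared, and score both outputs together. Deplete both if neither matters alone. Also try two unrelated pan-ROCK inhibitors and reduce the shared activator RhoA, remembering that it has other effectors. If the marker follows ROCK2, test whether active, inhibitor-resistant ROCK2 restores it during treatment.

**3. How should the outcome direct the chemistry?**

If fibers follow ROCK1 and the marker follows ROCK2, aim for a compound that spares ROCK2. That assignment remains probable until the second rescue confirms it. Fund the off-target search if verified family-wide inhibition by other compounds leaves the marker intact, or if restoring both kinases fails to recover it.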